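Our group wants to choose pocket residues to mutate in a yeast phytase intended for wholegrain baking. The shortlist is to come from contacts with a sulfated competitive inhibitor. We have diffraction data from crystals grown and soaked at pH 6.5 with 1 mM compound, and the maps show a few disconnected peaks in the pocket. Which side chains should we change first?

Choosing contacts requires convincing density, which scales with occupancy. At ligand concentration [L], occupancy is at best [L]/([L] + Ki). Suppose binding requires one protonated carboxylate. Its protonated fraction is 1/(1 + 10^(pH − pKa)), so Ki = Ki,min × (1 + 10^(pH − pKa)). Thus 2.5 units can cost roughly a hundredfold in affinity, while substrate, able to accept protons itself, still binds.

This model is only plausible, so measure inhibition across pH. Soak and cryoprotect at the most inhibitory tolerated pH, strongly buffered, with ligand approaching saturation. Select mutations once the whole inhibitor is visible.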